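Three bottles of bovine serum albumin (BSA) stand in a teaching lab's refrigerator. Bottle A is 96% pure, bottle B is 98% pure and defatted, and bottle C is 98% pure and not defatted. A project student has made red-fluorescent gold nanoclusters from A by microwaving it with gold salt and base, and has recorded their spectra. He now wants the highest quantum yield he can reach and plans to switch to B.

**Question 1. Which bottle is best if he adds nothing extra?**

Bottle C is best. Leaving A behind is the largest improvement, because that grade gives only about two thirds of C's yield. Competition for gold from contaminating proteins may be responsible. B is tempting because defatted albumin unfolds more easily, but the reaction conditions erase that advantage. C retains fatty acids, which make the clusters slightly brighter. Either B or C would do for a simple visible glow.

**Question 2. How can he do better than any bottle alone?**

He should combine B with six equivalents of palmitic acid, expecting roughly 25% more than B alone gives. The dose equals 6 × BSA mass × 256/66,400, so 40 mg of protein takes 62 µL of a 15 mg/mL solution in ethanol.

He adds this to 1 mL of 40 mg/mL BSA and mixes in 1 mL of 10 mM chloroauric acid for 90 seconds. Next come 0.2 mL of 1 M NaOH, 90 seconds of stirring, 10 seconds of microwaving at 150 W and a 20-minute rest. Adding the fatty acid directly after synthesis works too.

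**Question 3. How should he verify the benefit?**

Support is limited to a single supplier and procedure, so he should divide a new, untreated B preparation among 0, 1, 2 and 6 equivalents, with identical ethanol content. Tubes must be equally old when read, since refrigerated, undialyzed clusters brighten for about four days and then fall to half within roughly a month, or sooner with defatted protein.

Using dilute samples and 280 nm excitation, he records absorbance A and the area I of the 650 nm band, omitting the protein's emission. Then QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², where n is refractive index and r denotes tryptophan, whose yield is 0.12. A rising dose response is more convincing than the small difference between B and C.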